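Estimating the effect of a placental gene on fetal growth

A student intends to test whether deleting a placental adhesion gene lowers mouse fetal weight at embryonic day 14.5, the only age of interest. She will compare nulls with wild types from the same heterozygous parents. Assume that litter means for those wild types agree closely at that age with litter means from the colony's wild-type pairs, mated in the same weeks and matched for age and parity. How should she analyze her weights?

She should use the ordinary littermate comparison. Siblings share a mother and a mating time, which makes them the proper controls for the effect of a fetus's own genotype.

Such a comparison gives an incomplete picture when the control siblings are themselves abnormal. The known example is a Dio3 line on C57BL/6J, where heterozygous parents produce fetuses that are all similarly light around day 14.5. The sign of that problem is a gap between wild types from the intercross and wild types from matched wild-type parents. In the student's colony, those groups already agree for the measurement and age she cares about. Further control matings would spend animals on a question she can already answer.

For each litter containing both genotypes, she subtracts the mean wild-type weight from the mean null weight. She then averages these differences and calculates a confidence interval, treating the litter as the unit of replication. She should proceed on that basis and report the result as the effect of fetal genotype on weight at day 14.5.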